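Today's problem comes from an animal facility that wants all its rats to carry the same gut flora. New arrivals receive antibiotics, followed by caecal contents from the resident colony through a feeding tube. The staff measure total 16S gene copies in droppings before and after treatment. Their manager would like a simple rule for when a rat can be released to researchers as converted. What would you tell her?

Release animals only when sequencing shows donor variants present and native ones scarce. Total copies can recover without any transfer, so they cannot certify conversion. For timing, our guide is mice. Antibiotic-depleted Jackson mice each caged with a Taconic donor look donor-like in roughly a day, while faecal or caecal gavage needs roughly a week. Try compatible pairs, but check those timings in rats. And remember that gavage between colonies sometimes works only one way, even after antibiotics. Pilot each direction for four weeks, because shared cages are no proven remedy.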